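In 1% Empigen, a detergent used to strip indirect passengers from RNA, one cluster of proteins hangs on. The exon junction complex, deposited when RNA is spliced, clamps shut around the strand. Researchers can therefore still fish out the RNA by a subunit that is only indirectly attached.

Protein analysts meet a comparable survivor when they dissolve tissue-supporting membranes with collagenase. The enzyme chops collagen into pieces that their software overlooks, yet collagen IV stays prominent in the results, probably because its resistant ends supply readily detected peptides.

The chemistry differs, but each measurement needs only some durable part of the original. Judging a treatment by its overall violence leads people to underestimate what they can recover.

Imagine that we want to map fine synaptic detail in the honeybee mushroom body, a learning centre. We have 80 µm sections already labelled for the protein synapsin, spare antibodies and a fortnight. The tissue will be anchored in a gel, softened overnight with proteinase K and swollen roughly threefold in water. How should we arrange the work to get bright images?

The softening enzyme is our harsh treatment, and the fragments tethered to the gel are our candidate survivors. Anyone who assumes that they are useless must settle for the original fluorescence, reduced by processing and thinned by swelling, and may miss the finest structures. Unlike the collagen peptides, however, these remnants need a new label to be seen.

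Fortunately, they can take one. Repeating the antibody staining after digestion can substantially improve the signal in honeybee brain. The evidence is qualitative and the reason unsettled: surviving binding sites may be exposed, or bits of the first antibody may catch more of the second.

So reserve at least four days of the fortnight. Wash the digested gels in buffered saline and give them synapsin antibody at 1:50 for two days at 4 °C. Wash again, give fluorescent secondary antibody at 1:250 for two more cold days, and rinse before swelling them in water.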